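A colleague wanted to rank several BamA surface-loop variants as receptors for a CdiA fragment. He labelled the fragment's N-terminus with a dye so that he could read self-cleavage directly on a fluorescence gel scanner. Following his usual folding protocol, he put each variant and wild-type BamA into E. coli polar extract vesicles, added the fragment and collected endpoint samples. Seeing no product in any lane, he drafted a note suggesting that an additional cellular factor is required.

The missing-factor conclusion is premature, because this lipid should give blank lanes even with wild-type receptor. A protocol built for BamA-catalysed folding does not carry over to CdiA, which seems to use BamA as a landing site and then penetrate the membrane without its gating action. Reading the gel by fluorescence does nothing to change that requirement.

He should rebuild the wild-type vesicles in DMPC, at around 600 lipids per BamA, along with a protein-free batch. Shorter saturated phosphatidylcholines, C10 and C12, are weaker options, while longer or unsaturated ones should be avoided. DMPC may succeed because its thickness resembles the outer membrane's, though this is unproven.

He should then incubate 1 µM fragment with 2.5 µM BamA for four hours, keeping the block at 25 °C since DMPC melts about a degree lower. For each lane, he should divide product fluorescence by product plus precursor fluorescence.

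Wild type should convert most of the fragment and empty vesicles only about a tenth, leaving ample room to rank variants. Once he has confirmed that gap with his labelled protein, he can repeat the panel in DMPC.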